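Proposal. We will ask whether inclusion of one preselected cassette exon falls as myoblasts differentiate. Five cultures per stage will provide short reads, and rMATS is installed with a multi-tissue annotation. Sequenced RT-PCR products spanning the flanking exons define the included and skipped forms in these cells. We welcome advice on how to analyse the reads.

Review. A reference that lists more than the cells express made me pause. Software that draws its candidates from such a list can declare absent structures significant, probably by using reads from overlapping real ones. With rMATS, the list grows by both true and false events, and a strict P cutoff leaves some false ones in, so each path normally needs its own evidence.

That may well happen elsewhere in your output. However, you are asking about a single event, chosen in advance, and both of its paths are already established by sequence in these cells. False entries in other rows cannot make either path unreal.

Run rMATS with the installed annotation, locate your exon by its coordinates and those of its flanks, and report the inclusion difference and P value as usual.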